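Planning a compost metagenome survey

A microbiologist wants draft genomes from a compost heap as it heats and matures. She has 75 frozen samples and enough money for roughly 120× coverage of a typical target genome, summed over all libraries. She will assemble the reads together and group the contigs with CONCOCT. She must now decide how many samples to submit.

She should start with 10–20 contrasting samples at 6–12× each, keeping their coverage profiles separate. Submitting all 75 leaves only 1.6× apiece, where sampling noise and pseudocounts distort the log coverages that CONCOCT clusters.

If she needs every sample, she should instead give raw read counts, per contig and sample, to a multinomial mixture binner such as MetaGen, which gains from additional samples.

This guidance rests on simulations, and findings elsewhere vary. She can test it by splitting simulated reads among 5, 10, 20, 40 and 80 samples and comparing binning accuracy.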